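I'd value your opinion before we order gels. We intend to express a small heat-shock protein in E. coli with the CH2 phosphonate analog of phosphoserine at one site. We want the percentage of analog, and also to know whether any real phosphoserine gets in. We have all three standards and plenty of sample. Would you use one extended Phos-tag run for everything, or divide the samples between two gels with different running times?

You are asking one separation to do two jobs, one involving a natural group and the other its substitute. That works only if their useful running times overlap, and structural likeness gives no assurance of it. By the time a close pair has come apart, a band that separated early may have deteriorated.

Your close pair is serine and phosphoserine, and the early band is likely to be the analog. A single extended run could answer your second question nicely while giving too low a percentage for your first.

I'd use two gels. The phosphonate's higher second pKa makes people expect it between the other forms, but it can migrate much more slowly than both, and lose its sharpness on long runs. We don't know why. It has been properly compared in very little besides GFP, if anything, so let your standards confirm the order.

For the percentage, try an 8% gel at 25 mA for 100–120 minutes, cutting the time if the analog smears. Leave serine and phosphoserine unresolved. Blot the entire resolving gel, and take the high band that matches your standard and needs added analog as a fraction of upper plus lower. Run the second gel until serine and phosphoserine part, and use it only to look for phosphoserine.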